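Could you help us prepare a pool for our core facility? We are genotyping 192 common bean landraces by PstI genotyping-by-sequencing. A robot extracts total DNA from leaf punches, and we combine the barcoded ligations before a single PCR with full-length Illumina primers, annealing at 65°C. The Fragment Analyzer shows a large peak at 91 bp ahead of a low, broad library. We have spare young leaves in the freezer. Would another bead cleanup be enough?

Beads may tidy the trace, but they cannot undo competition that has already happened in your PCR. Although your peak looks like primer dimer, it is probably an off-target amplicon from bean mitochondrial DNA. Your robot recovers that DNA along with everything else, and the primers apparently anneal partially to it. Pooling before PCR does not prevent this. I would remake the pool, putting most care into the extraction and cycling.

Begin by confirming the source. Put purified mitochondrial, chloroplast and nuclear DNA, your total DNA, lambda DNA and water through your present workflow, keeping them out of the pool. A peak restricted to mitochondrial and total DNA supports my diagnosis, whereas one from water or lambda indicates a reagent product.

Next, add a wash ahead of the robot. Grind the frozen leaves and resuspend them in 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl, pH 8. This releases organelle DNA into solution. Centrifuge at 200 g for 10 minutes, remove the supernatant, and give the robot only the nuclear pellets.

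After digestion, ligation and pooling, anneal and extend together at 72°C to destabilize partial matches. Check that your primers are long enough for this. Denature for 2 minutes at 95°C, run around 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C, and hold at 72°C for 5 minutes. Adjust the cycle count to get sufficient material without favoring short fragments.

Load an aliquot on the Fragment Analyzer before any sizing. The 91 bp peak should be reduced or absent, with the broad library preserved. Then recover approximately 200 to 500 bp from a gel, which also removes true adapter dimer near 125 to 130 bp.

Please keep the controls even if time is short. The evidence is limited to one bean library design, and the priming mechanism has not been confirmed by sequencing the product.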